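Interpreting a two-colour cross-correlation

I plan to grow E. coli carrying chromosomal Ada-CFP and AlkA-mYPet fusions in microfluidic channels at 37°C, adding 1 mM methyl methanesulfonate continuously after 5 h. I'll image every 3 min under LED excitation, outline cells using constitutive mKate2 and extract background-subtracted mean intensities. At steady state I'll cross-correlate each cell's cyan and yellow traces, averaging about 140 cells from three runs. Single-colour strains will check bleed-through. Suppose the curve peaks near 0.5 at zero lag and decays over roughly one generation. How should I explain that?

If co-regulation proved to be the wrong explanation, the likeliest faulty step would be treating all shared intensity variation as gene-specific. Single-colour strains cannot reveal focus, illumination or growth changes that move both signals together.

To produce a correlation of 0.5 alone, these would need to supply roughly half the variance in each channel. LED fluctuations are usually small, focus jitter would give a narrow spike, and continuous flow steadies the medium. Growth is the more credible contributor because dilution acts over a generation. However, Ada activates its own expression and that of alkA, so fluctuations in activated Ada should drive substantial changes in both reporters under continuous damage. Growth probably contributes without dominating. The existing mKate2 traces can test this, since a general effect would make each reporter correlate comparably with mKate2.

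The likeliest explanation is that Ada and AlkA fluctuate together through their shared control by methylated Ada, with the decay reflecting dilution of stable proteins by growth. Much weaker correlations with mKate2 would support this. The zero-lag peak means that no delay is resolved, although fluorophore maturation and slow dilution could conceal a short one.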